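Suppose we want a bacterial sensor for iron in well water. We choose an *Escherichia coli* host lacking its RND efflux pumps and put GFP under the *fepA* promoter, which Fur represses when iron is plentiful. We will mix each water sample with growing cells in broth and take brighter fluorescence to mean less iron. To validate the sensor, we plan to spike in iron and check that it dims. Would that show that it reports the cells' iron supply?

A gene repressed by Fur can answer to other regulators too. In *Vibrio cholerae* without RND pumps, growing in rich medium, the envelope stress regulator CpxR raises *hutA* while other Fur targets show no clear change. Adding 500 µM iron switches Cpx off there, so you would expect dimming under either explanation. Your spike cannot settle it.

Our *E. coli* may behave differently, so we check. In the sensor medium, measure *fepA*, *fhuF*, *entC* and *fiu* transcripts in host and parent, with *cpxP* to follow Cpx. Confirm that the Fur targets respond to chelation, starting with about 130 µM dipyridyl for an hour. Then measure any elevated target in four strains: parent, host and a *cpxR* deletion of each. The *Vibrio* siderophore may trigger Cpx by robbing respiratory proteins of iron, but these comparisons work whatever the trigger.

If the targets rise together, we investigate iron limitation in the host. If *fepA* rises alone and needs *cpxR*, while the others respond only to chelator, we build the sensor on another promoter.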